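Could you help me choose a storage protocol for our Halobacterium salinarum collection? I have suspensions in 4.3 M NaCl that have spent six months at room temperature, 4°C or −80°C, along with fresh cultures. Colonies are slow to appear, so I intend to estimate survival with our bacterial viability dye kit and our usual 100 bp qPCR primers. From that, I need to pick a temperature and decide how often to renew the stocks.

Change both the sample preparation and the primers first, or failing stocks could look usable. Brine weakens propidium monoazide (PMA), the dye that blocks amplification from dead cells, and the protein S-layer appears to hinder its entry.

Halobacterium tolerates 2 M NaCl when supported by 15% sucrose, and EDTA can then disaggregate the S-layer without suppressing the live signal. With a long amplicon, expect dead cells to shift by over 10 cycles. Expect only about 6 without EDTA, or 3 with your short target.

1. Obtain primers for about 580 bp. Prepare live controls and killed controls (70°C, 10 minutes), and reserve aliquots for plating and live/dead microscopy.
2. Pellet each sample and resuspend gently in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Less salt risks lysis.
3. Add 5 µl of 0.5 M EDTA in that buffer. After 10 minutes, check that live control rods have become spheres, and add more EDTA if they have not.
4. Split in half and add 50 µM PMA to one portion. Keep both dark for 10 minutes, shaking occasionally.
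5. Illuminate both for 40 minutes in a 24-well plate, 0.5 cm from 470 nm LEDs in a foil-lined box, shaking gently on ice. Adjust the exposure using your controls.
6. Lyse 5 µl in 45 µl water, vortex for one minute, and use 1 µl per 10 µl qPCR.
7. Calculate ΔCt = Ct(with PMA) − Ct(without PMA). Require nearly zero for live controls and at least 10 for killed ones. With efficient amplification, the intact fraction is about 2^−(ΔCt − live ΔCt).
8. Calibrate with mixtures containing 0, 25, 50, 75, 90, 99, 99.9 and 100% killed cells.

Rank the temperatures using ranges, since losing half the cells shifts Ct by just one cycle. The evidence covers one strain, so check microscopically that your stored cells withstand the preparation. Confirm the renewal interval by plating, because dead cells with intact membranes count as alive.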